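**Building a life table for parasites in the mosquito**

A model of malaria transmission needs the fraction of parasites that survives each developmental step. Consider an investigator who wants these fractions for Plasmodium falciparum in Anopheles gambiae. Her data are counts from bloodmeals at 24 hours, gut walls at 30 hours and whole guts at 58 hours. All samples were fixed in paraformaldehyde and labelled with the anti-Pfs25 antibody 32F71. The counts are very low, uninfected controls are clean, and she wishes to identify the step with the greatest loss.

These counts cannot yet support survival estimates. Paraformaldehyde apparently prevents 32F71 from recognising ookinetes, so undetected parasites would enter the model as deaths. Clean negative controls say nothing about sensitivity.

She should confirm the problem by staining one infected batch both fixed and unfixed, then collect new counts. Bloodmeal stages require air-dried smears given two minutes in ice-cold acetone. Invading ookinetes require complete, Giemsa-stained 2 µm serial sections. Early oocysts require antibody staining of unfixed guts. Only then should she calculate losses, checking against day 10 oocysts from the same cohort.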